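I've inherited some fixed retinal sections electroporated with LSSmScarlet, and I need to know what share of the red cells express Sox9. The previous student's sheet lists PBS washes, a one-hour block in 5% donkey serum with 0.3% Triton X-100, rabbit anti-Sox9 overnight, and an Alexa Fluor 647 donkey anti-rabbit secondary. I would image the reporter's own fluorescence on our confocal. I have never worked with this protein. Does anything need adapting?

You can follow the sheet. The step to watch for with LSSmScarlet is the hydrogen peroxide block used in HRP protocols, which can eliminate its fluorescence even at 0.3%. Your secondary carries its own fluorophore, and your blocking solution contains only serum and detergent in buffer, so the sections never meet peroxide.

Give the slides three 5-minute PBS washes, block for the stated hour, and leave the primary on overnight at 4 °C. Wash three times, apply the secondary for one to two hours in the dark, wash again, and coverslip in aqueous medium. Include the usual slide without primary to judge far-red background.

On the confocal, remember that this protein is excited by blue light and emits red, so an ordinary red preset will serve it poorly. Acquire the Sox9 channel sequentially, and keep settings constant between samples. Mark the red cells with the Sox9 channel hidden, then score each one. For each retina, report double-positive cells divided by all red cells.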